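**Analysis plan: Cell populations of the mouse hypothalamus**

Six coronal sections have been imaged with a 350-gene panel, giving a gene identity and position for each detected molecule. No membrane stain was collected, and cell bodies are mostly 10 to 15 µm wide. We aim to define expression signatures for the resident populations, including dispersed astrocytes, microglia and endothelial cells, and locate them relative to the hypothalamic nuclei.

**Approach.** We will apply independent component analysis to square bins, provisionally 40 µm wide. Mixed bins can be unmixed, whereas bins matching cell diameter may be so sparse that signatures break into individual genes.

**Processing.** For widths of 10, 20, 30, 40, 60 and 90 µm, we will remove bins below five transcripts, normalize all genes with sctransform, and fit 100 FastICA components. Each will be signed to make its most extreme weight positive and retained if kurtosis exceeds 3.

**Decision rule.** Contributors will be genes satisfying |loading − mean| / standard deviation ≥ 3 within a component. We will plot the fractions of components with exactly one and with up to three contributors against width. The final width must sit safely above their sharp increase and still resolve the major nuclei. This rule overrides our provisional choice, which rests on limited evidence. Kurtosis, stability and marker purity will not determine width, since all can reward sparse bins.

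**Acceptance.** Each dispersed population must show several coherent markers and a plausible map. After merging redundant components and excluding artifacts, we will locate populations by their component weights.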